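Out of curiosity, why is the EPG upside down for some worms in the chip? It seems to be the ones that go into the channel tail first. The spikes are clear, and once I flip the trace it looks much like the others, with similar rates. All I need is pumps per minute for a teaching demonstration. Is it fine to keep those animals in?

Yes, keep them in. The electrodes measure the voltage along the worm, so an animal entering tail first has its pharynx facing the opposite way relative to them, which reverses the signal's polarity without changing its timing.

If software does the counting, flip those traces first or set the orientation, so that it doesn't confuse contraction and relaxation spikes. By eye, just count each pair of spikes as one pump. Showing one trace of each orientation would make a nice teaching point about extracellular recording.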